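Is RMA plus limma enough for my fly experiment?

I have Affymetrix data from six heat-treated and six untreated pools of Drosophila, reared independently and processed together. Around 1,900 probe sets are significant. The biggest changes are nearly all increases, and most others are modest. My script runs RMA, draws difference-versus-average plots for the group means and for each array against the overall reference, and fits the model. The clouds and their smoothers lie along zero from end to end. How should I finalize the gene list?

Accepted answer: Yes, it is enough, and you can finish with the matrix you have.

A long list of modest changes alongside a one-sided response can be a warning. RMA sometimes leaves an offset that varies with signal strength. When that offset differs between treatments, quiet, unchanged genes become significant, and when it differs among replicates, it hides real effects. It appears as a tilt, arch or S in difference-versus-average plots. The remedy in that case is to subtract a lowess curve from each array, fitted to one iteratively chosen set of genes with stable ranks.

What decides your case is that the smoothers stay on zero. You drew them after summarization, so they describe the very values being tested. The group plot shows no skew between treatments, and the individual plots show none among replicates. Further normalization would subtract almost nothing.

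You can complete the analysis in the ordinary way.

1. Keep the log2 RMA values and drop the control probe sets, which are not part of your biological question.
2. Fit the two-group model with lmFit, treating each independently reared pool as one replicate, and specify the heated-minus-untreated comparison.
3. Run eBayes to obtain moderated statistics, then use topTable with Benjamini-Hochberg adjustment at the FDR you originally chose.
4. Annotate the probe sets and report log2 fold changes, average expression and adjusted p-values. Count genes separately from probe sets, since several probe sets can represent one gene.
5. Put the existing plots in your supplement so that readers can see how the summarized data behaved.

You don't need a fold-change cutoff to guard against a distortion that is absent, although effect size is useful when choosing genes for bench work. As with any conventionally normalized array experiment, describe the changes as relative expression, because a uniform shift in all transcripts would not be visible.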